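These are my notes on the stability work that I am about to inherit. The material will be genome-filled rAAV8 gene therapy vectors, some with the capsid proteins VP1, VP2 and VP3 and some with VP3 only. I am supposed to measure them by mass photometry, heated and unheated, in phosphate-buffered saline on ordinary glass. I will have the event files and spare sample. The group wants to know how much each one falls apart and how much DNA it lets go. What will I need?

Above all, I need to avoid equating small counts with pieces. Unheated full rAAV8 in this setup produces a smear below 2 MDa even when ultracentrifugation detects only intact capsids.

So I will begin by plotting negative masses, which mark particles unbinding from the glass. The smear lies on both sides of zero and follows capsid unbinding. For every condition I will compute unbinding/(binding + unbinding), using mirrored capsid windows.

That matters for both comparisons. Past about 60°C, full rAAV8 with VP1 and VP2 sticks, unbinding falls from around 40% to 5% or less, and the smear shrinks. VP3-only capsids keep their unbinding and smear. I therefore cannot subtract unheated readings or rank variants by raw counts.

Next comes a matched buffer blank. The same smear there would send me to the buffer or instrument. If it needs capsids and follows unbinding, subtracting the blank won't help. It stays unassigned unless sedimentation velocity ultracentrifugation at 20,000 rpm and 20°C, read at 230 and 260 nm, finds smaller species.

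Scarce unbinding or a distinct positive peak calls for digestion, since 65°C can free rAAV8 genomes that appear at about 0.7–1 MDa. I will mix 17 μL sample with 2.0 μL 10× DNase I buffer and 1.0 μL Benzonase, substitute water for enzyme in a second tube, and hold both at 37°C for 30 minutes. A genome-sized peak that vanishes only with enzyme is DNA. Whatever remains goes to the centrifuge or goes unnamed.

For ejection, I will compare digested and undigested samples, because digestion exposes more empties. Losing full capsids also inflates the share of pre-existing empties, so I need independently verified empty-free stock or an internal standard, such as pBR322 plasmid on aminosilane-coated glass. My threshold will be three standard deviations above my full-only control's mean apparent empty fraction.

My benchmate asks, "Does anyone actually know why whole capsids would give a smear?"

Fleeting contacts with the glass are the best explanation, but it isn't settled, and trace material that the centrifuge misses could play a part. Either way, I will report only independently confirmed fragments.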